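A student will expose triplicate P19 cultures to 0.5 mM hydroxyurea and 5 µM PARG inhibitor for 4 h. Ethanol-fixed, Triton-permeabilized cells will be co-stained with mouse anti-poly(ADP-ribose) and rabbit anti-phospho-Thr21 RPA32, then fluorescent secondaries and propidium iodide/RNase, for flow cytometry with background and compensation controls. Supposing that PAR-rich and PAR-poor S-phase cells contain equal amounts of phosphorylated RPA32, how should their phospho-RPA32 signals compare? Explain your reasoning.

I start from the fact that the two primaries recognise different epitopes and come from different species, so equal phospho-RPA32 should give equal staining unless PAR changes access or detection.

Could antibody-coated PAR shield phospho-Thr21? Both can accumulate around stalled forks, so it is conceivable. But to lower a whole-cell signal noticeably, the coating would have to cover a sizeable share of all the phospho-RPA32 epitopes. Sharing a replication focus hundreds of nanometres across is very different from lying within an antibody's reach of about ten nanometres. PAR is flexible and mostly attached to proteins such as PARP1 and histones, while RPA extends along single-stranded DNA with its phosphorylated tail exposed. The primaries are also added together, so neither gets a head start. I would expect little masking.

I also wonder about bright PAR fluorescence spilling into the phospho-RPA32 channel, but the compensation and background controls address that, provided the signals stay on scale.

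So I expect PAR-rich and PAR-poor S-phase cells to show essentially the same phospho-RPA32 signal, comparing singlets of matched DNA content. A substantial difference would point to a real difference in phosphorylated RPA32, contrary to the supposition.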